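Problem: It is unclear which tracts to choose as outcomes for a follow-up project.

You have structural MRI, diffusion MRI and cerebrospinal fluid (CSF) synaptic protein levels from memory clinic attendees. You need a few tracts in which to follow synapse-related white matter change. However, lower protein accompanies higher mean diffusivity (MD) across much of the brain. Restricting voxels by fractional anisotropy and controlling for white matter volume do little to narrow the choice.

Possible cause: Ventricle size may be influencing both measurements. Enlarged ventricles may dilute the proteins and also put more CSF into white matter voxels. Water diffuses about four times faster in CSF, so a little raises MD appreciably. Contaminated voxels can pass an anisotropy filter, and white matter volume is no substitute for ventricular volume.

Remedy: Complete these steps before selecting tracts. The third matters most.

1. Obtain total ventricular and intracranial volumes from each structural image.
2. Regress the former on the latter. Divide the residuals by their standard deviation to get V, which expresses ventricle size relative to that expected for the head. Plot V against every protein and every tract's MD.
3. Run MD ~ protein + age + sex + other covariates, and run it again with V added, on identical participants. Do so for every pairing of protein and tract, since some may hold while others fade.
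4. Record both protein coefficients with confidence intervals. Calculate attenuation as 1 − (coefficient with V / coefficient without V). Judge the change in size, because significance can disappear through lost precision alone.
5. Exclude attendees with cognitive impairment and repeat, to see whether the pattern depends on them.

Decision: Where the coefficient holds, the association is independent of ventricle size, and the tract is a more defensible outcome for that protein. Where it drops substantially, state that the association cannot be separated from ventricular enlargement. Avoid declaring it false, since neurodegeneration also enlarges ventricles and V may absorb real signal.

If doubt remains: Support for this check is limited, and the mechanism is unconfirmed. You can explore contamination with eroded masks or, given multi-shell data, free-water modeling. Normalizing to a reference protein can explore dilution. If you cannot obtain V, list dilution and partial volume as untested explanations when justifying your tracts.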